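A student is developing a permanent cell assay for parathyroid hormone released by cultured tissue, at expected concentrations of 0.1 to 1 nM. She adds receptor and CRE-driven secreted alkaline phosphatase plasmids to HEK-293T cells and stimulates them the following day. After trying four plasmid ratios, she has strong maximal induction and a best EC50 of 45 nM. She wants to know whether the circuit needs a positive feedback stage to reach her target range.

**1. How does her procedure give rise to this curve?**

Each well sums the output of cells carrying widely different numbers of plasmids. This probably distorts receptor levels, background and inducibility, and the EC50 can be more than two orders of magnitude above what integrated cells would give. Changing ratios leaves the cell-to-cell variation in place, while strong maximal induction says little about low doses. Her data do not yet justify feedback.

**2. What experiment should she do next?**

She should stably integrate at least the receptor and measure the selected pool. She places the constitutively expressed receptor in a selectable Sleeping Beauty transposon, preferably with the reporter in a second, differently marked one. She transfects 600,000 cells for 16 hours using 500 ng receptor plasmid, 2,000 ng reporter plasmid, 250 ng transposase plasmid and 12 µg polyethyleneimine. She selects for about ten days, starting at 5 µg/mL blasticidin and 2.5 µg/mL puromycin as the markers require, and confirms that untransfected controls die.

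After transfecting the reporter if it is not integrated, she exposes triplicate wells to vehicle or 1 pM to 10 µM hormone for about 24 hours. Transiently co-transfected and receptor-free cells receive identical reporter, medium and timing. That comparison matters because evidence for the shift is limited and supplies no conversion factor.

**3. How should she decide about feedback?**

She fits Y = Bottom + (Top − Bottom)/(1 + (EC50/c)^h), where c is concentration and h is the Hill slope, confirms both plateaus, and compares log EC50 between formats over independent runs. She also requires graded responses from 0.1 to 1 nM that exceed the vehicle mean plus three standard deviations. For her permanent line, she screens a few dozen single-cell clones, adding feedback only if stable cells miss that requirement. Finally, she verifies antagonist blockade, performance in tissue-conditioned medium and stability across passages.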